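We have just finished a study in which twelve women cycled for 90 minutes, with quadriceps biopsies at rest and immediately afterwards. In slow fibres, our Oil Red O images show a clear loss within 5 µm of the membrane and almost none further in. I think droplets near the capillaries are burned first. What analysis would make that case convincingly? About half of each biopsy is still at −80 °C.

Your most valuable resource is the frozen tissue, because further statistics on these images cannot establish your claim. Oil Red O can produce an edge-only fall in muscle where BODIPY 493/503 shows comparable falls at the edge and centre. Droplets may be lost in its background, and membrane lipids may contribute near the boundary. Find out whether the centre still appears unchanged with the second dye.

1. Cut new cryosections and keep each woman's resting and exercised samples on the same slide. Fix, immunolabel for fibre type and laminin, and incubate with BODIPY for 20 minutes away from light.
2. Book the microscope for that day or the next, as delays can reduce droplet counts. Use 488 nm excitation and document the emission range. A 570–650 nm range sits above the green peak but may improve triglyceride specificity.
3. Sample no fewer than 13 fibres of each type from each biopsy. Draw repeated subsets from a larger pilot to decide whether you need more.
4. Keep your 5 µm band and add one of 2 µm, which may match the subsarcolemmal pool more closely.
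5. Hold thresholds constant and express lipid as 100 × stained area / region area. Include droplet density and size.
6. Test region by time as an interaction. Significance in just one region does not show that the regions differ.
7. Remeasure matching fibres on consecutive sections. Your effect should exceed their coefficient of variation, 100 × SD / mean, typically around 6% with BODIPY and 9% with Oil Red O.

If both regions lose similar proportions, report widespread depletion. If the peripheral preference survives, it is more credible, though electron microscopy would strengthen it. The case for BODIPY is small and drawn from lean men, so run both dyes on adjacent sections from your participants. Meanwhile, describe your finding as a staining change that leaves central use unresolved.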